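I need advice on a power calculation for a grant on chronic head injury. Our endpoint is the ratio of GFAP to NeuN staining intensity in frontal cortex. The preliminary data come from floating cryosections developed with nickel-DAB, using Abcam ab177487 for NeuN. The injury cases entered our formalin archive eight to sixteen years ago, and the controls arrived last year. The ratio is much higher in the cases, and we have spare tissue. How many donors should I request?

Restain with a NeuN antibody that demonstrably works on your sixteen-year tissue before calculating anything. Rabbit ab177487 performs well after a year of formalin but may give almost no signal after five. That alone could collapse the denominator in your cases, exaggerate the effect and leave the grant underpowered. Mouse ab104224 can still detect neurons at twenty years. Being monoclonal, as both are, guarantees nothing.

1. Pilot ab104224 on 50-μm sections from your longest-stored case and newest control. Use neighboring cresyl violet sections to establish that neurons are present.
2. Immerse tubes of sections in boiling water for 20 minutes, with pH 6.0 buffer containing 10 mM citrate and 0.05% Tween 20. Chill on ice and quench peroxidase. Allow one hour in 50% ethanol, then two in 10% goat serum with 1% albumin.
3. Start the primary at 1:5,000 for 18 hours at room temperature. Follow with biotinylated anti-mouse IgG at 1:200 and then avidin-biotin complex, each for an hour.
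4. Set a common glucose oxidase-nickel-DAB time of approximately ten minutes. If both extremes show nuclei throughout the gray matter, restain everyone. Otherwise, try another antibody.
5. Obtain controls fixed as long as your cases. NeuN still fades somewhat and GFAP can rise, and both changes inflate your ratio. Iba1 and Nissl also fade, so neither is a safe substitute denominator. A covariate cannot reliably separate injury from storage while the groups' durations do not overlap.
6. Photograph at unchanged settings, average by donor, and regress each stain on fixation years among the controls. This check matters because the evidence is thin and laboratories report conflicting trends, especially for GFAP.
7. From the matched data, estimate the between-donor standard deviation, s, of the ratio, and choose the smallest worthwhile group difference, d. For 80% power at a two-sided 5% level, request roughly n = 16s²/d² donors per group, again matched for fixation.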